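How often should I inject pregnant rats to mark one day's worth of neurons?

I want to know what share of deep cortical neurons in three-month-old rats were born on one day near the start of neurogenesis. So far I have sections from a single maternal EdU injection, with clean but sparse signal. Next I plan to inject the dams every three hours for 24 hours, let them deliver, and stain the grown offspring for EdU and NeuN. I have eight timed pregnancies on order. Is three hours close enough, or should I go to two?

Best answer: Go wider, and don't commit all eight dams yet. Close spacing catches every S phase, but it can cost you nearly all the pups through stillbirth or abandonment. Since you need adults, choose a schedule for survival first and measure its coverage afterward.

The guidance comes from ICR mice given 15 mg/kg intraperitoneally. With injections every four hours, expect to lose somewhat under half the pups at E10.5–E11.5, but almost all at E11.5–E12.5. On that later day, four injections six hours apart allow viable litters, although how many pups survive is not well established. Neither the dose nor the dates can be assumed to transfer to rats.

1. Use a stock known for good mothering, and bring in any transgene through the sire.
2. Give each dam only one 24-hour window. Pilot each window separately, because tolerance appears to change with embryonic stage.
3. With your veterinarian's agreement, start a small pilot at four injections of 15 mg/kg, six hours apart, such as noon, 18:00, midnight and 06:00.
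4. Follow the litters through delivery and nursing, recording stillbirths and abandonment. A healthy-looking pregnancy is not enough.
5. If losses are heavy, give fewer injections, farther apart. Smaller doses at the same frequency are an untested fix, since handling stress may contribute alongside EdU toxicity.
6. At birth, compare labeled cell density with a single-injection control. In mouse subplate, expect roughly a fivefold gain, but establish your own figure.
7. In adults, divide the number of cells positive for both EdU and NeuN by all NeuN-positive cells in your layer. Sample several rostrocaudal levels, because the fraction varies with position.

If adjacent windows add up to nearly 100%, that is encouraging, but it does not prove saturation. Dividing progenitors pass label to their daughters, so the windows can overlap.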